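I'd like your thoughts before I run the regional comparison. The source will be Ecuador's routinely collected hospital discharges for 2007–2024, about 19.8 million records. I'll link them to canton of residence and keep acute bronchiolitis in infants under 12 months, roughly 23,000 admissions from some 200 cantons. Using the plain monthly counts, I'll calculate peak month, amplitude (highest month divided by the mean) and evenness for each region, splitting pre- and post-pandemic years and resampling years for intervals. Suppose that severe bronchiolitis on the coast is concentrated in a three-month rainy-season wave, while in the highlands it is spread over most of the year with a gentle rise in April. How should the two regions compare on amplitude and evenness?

About 23,000 admissions over 18 years gives roughly 1,300 a year. If each region contributes around 10,000, a pooled calendar month averages some 800 cases, with counting noise of 3–4%. A three-year post-pandemic subset has noise nearer 8–10%. Taking the highest month inflates amplitude slightly, especially for a flat curve, but only by about 0.1–0.2 in that subset.

The expected signal is much larger. If 60% of coastal admissions fall in three months, those months average 2.4 times the mean. A gentle highland rise might put 11% in April, giving 1.3.

Uneven record keeping or diagnostic effort could add peaks of its own. To erase this contrast, however, it would have to change recording nearly twofold, in one region and in the same months year after year. That is implausible for infants ill enough to be admitted, and total monthly discharges would expose any general reporting gap. Unequal month lengths contribute under 10% and affect both regions alike.

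Full coastal wards could clip the peak, but a peak month means roughly 100–150 admissions, or about 20–25 occupied beds at five days each, across the whole region. Local crowding is unlikely to flatten that wave.

The coast should therefore show higher amplitude and lower evenness. Rough values are an amplitude of 2.5–3 against 1.2–1.4 in the highlands, and a normalised Shannon evenness of 0.85–0.90 against about 0.99. Post-pandemic intervals will be less dependable because there are few years to resample, but the ordering should hold.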